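**When can a total be named after one of its parts?**

Virologists score non-infectious virus-like particles by how much structural protein spins down from culture fluid. Yet a mutant that builds no recognisable particles can still give plenty, probably because clumped protein on membrane scraps sediments too. Electron microscopy is needed to tell the difference.

Coral ecologists count fertilised eggs in sperm-permeable containers as matings between colonies. A low count can be entirely self-fertilisation, even when sealed controls show none, possibly because selfing starts late or varies among colonies. Genotyping the larvae reveals their parentage.

Both totals have a second source, so they inflate the thing of interest until someone identifies what was counted.

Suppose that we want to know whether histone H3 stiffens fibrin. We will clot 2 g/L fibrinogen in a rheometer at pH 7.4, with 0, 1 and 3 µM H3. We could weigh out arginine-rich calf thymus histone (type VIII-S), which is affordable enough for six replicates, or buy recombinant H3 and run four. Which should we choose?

Weighing a tissue fraction also gives a total with several possible sources. The powder corresponds to the pellet or the egg count, and co-purifying histones to the debris or the selfed embryos. The H3 dose would be overstated, and stiffening by its companions would be attributed to it. Unlike the ecologist, we can exclude the other contributors beforehand.

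Choose recombinant H3. Tryptic LC-MS/MS shows type VIII-S to be mainly H4 and H2 variants, with H3 a minor component, though this may not describe every lot.

1. Add recombinant H3 at 15.3 and 45.9 mg/L for 1 and 3 µM.
2. If you also test VIII-S, dose it in mg/L and record it as mixed core histones, with its lot number.
3. Identify each lot's contents by LC-MS/MS. Effects on clot turbidity and fibre thickness vary too much to serve.
4. Cross-check by 15% SDS-PAGE against purified standards, since tryptic digests can undercount H3.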